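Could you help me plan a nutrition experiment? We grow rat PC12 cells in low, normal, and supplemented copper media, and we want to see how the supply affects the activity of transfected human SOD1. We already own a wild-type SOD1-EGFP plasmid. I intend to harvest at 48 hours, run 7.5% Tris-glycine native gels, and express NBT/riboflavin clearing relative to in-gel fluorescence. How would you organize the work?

Settle the tag first. On your gel system, SOD1-EGFP is too poorly resolved from mouse SOD1 for densitometry, whereas SOD1-tdTomato separates adequately. This is a qualitative observation from one mouse line, so rat cells need their own test. Any overlapping rat enzyme would add copper-dependent clearing without fluorescence, and you would mistake its response for the fusion's.

1. Make wild-type and inactive G85R tdTomato fusions. Save your existing plasmid for imaging and SDS-gel immunoblots.
2. Run both beside untransfected lysate at 4°C, including copper-supplemented samples, where host activity may be highest.
3. Scan, stain, and overlay the images. Proceed only if the untransfected and G85R lanes lack clearing at the fusion positions. Otherwise, alter the percentage or running time.
4. Use serial dilutions to find a load that keeps both signals linear.
5. For the experiment, pool the cells six hours after transfection and replate them into your three media.
6. Calculate background-subtracted fusion clearing over matching fluorescence, omitting the rat band, and express it relative to normal medium on the same gel.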